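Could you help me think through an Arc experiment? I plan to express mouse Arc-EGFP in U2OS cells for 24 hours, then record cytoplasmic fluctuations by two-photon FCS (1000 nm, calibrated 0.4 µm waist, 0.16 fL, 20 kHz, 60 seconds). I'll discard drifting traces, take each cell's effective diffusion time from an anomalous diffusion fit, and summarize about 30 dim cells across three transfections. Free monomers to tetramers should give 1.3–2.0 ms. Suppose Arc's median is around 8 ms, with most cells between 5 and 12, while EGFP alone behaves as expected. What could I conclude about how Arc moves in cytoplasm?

Let's turn the times into mobilities. With two-photon excitation, the apparent diffusion coefficient is the waist squared divided by eight times the diffusion time. We get roughly 2.5 µm²/s at 8 ms, against 10–15 µm²/s for free monomers to tetramers. Sampling every 50 µs for 60 seconds covers both comfortably.

Could the fit create that gap? An anomalous model compresses fast and slow populations into one time and an exponent, so a two-component fit could give different numbers. But if all the Arc moved freely, its correlation would fall by half at about 2 ms, and no fit that follows the data would move that to 8 ms. Even our 5 ms cells are well outside the free range. Model choice affects the exact value, but a mixture would still need a substantial slow component.

We might also wonder whether bleaching or cell movement adds slow fluctuations. These mostly act over seconds, and we are discarding drifting traces. Bleaching within the focus would shorten the apparent time, and normal EGFP behaviour argues against an optical problem.

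So we can conclude that Arc-EGFP moves through the cytoplasm roughly four to six times more slowly than expected for free monomers to tetramers, consistent with at least some of it binding transiently to cellular structures or travelling in larger complexes. Explaining this by compact size alone would take roughly 60 times a tetramer's mass, but diffusion time cannot establish oligomerization. Molecular brightness from the same traces, relative to EGFP, would tell us whether the particles carry one Arc or many.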